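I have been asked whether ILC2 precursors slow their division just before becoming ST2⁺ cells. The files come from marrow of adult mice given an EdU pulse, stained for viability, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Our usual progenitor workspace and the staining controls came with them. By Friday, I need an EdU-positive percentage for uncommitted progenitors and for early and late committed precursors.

First I must take any α4β7⁺ gate out of that workspace. This integrin falls as IL17RB appears, so my late-stage percentage would otherwise describe a few unusually bright cells that might divide differently from the rest.

I will start from live Lin⁻ CD127⁺ CD135⁻ singlets and keep ST2⁻ IL18Rα⁺ events. I want IL18Rα present because it survives commitment and fades only after ST2 comes on. Excluding ILC2s by CD25 would let the CD25-negative ones into my denominator.

Next I will plot PD-1 against IL17RB, with boundaries from fluorescence-minus-one controls. PD-1 alone marks uncommitted progenitors, both markers identify early precursors, and IL17RB alone identifies late precursors. For each mouse and stage, I will divide EdU⁺ events by all events in that quadrant and report the event count beside the percentage.

As a check, I will overlay α4β7, expecting it to be high in the first stage and low in the last. My report should say that this stage order has limited support, and that proving commitment would take clonal assays.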